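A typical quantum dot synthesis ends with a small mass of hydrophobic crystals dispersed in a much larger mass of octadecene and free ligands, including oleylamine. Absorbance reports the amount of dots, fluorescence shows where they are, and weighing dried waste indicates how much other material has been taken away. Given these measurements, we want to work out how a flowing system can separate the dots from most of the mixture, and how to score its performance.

Separation in flow requires that dots stay still while impurities move. A centrifuge collects ethanol-precipitated dots by force. A bead bed supplies no such force, and the agglomerates do not adhere by themselves, so precipitation is insufficient.

The dots do, however, favor oil, and oil wets hydrophobic surfaces when surrounded by an immiscible liquid. It follows that the loading solvent must preserve two liquid phases. Methanol does so, with oleylamine assisting wetting. Ethanol mixes more readily with oil and ligands, which makes it worse at establishing a film and better at extracting one. Hence methanol must come first.

To verify the premise, shake crude, beads and each candidate solvent under ultraviolet light. Fluorescent coated beads support it, whereas flocs, floating droplets or complete dissolution do not.

A film needs surface area, so pack small, nonporous, octadecyl-silanized glass beads of about 70–110 μm. Washes must scale with the bed, so define VE as the volume eluting 99.5% of a dye pulse's integrated signal.

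Condition with methanol, then introduce crude alongside methanol, initially 2 mL per 24 mL column at up to 10 mL/min. Confine the band to three quarters of the bed. If dots break through, examine wetting and lower the load. Extract with about 2 VE of methanol and then about 0.5 VE of ethanol, or less if fluorescence reaches the outlet. Dissolve the film in hexane and collect whatever glows.

Since dilution-corrected first-exciton absorbance A is proportional to concentration, multiplying by volume V counts dots:

Recovery = (A × V) of product / (A × V) of feed.

Drying the waste overnight at 100 °C drives off the alcohols, giving:

Removal = residue mass / crude mass.

Expect both to be around four fifths, although support is limited to one formulation. Check your own values, along with quantum yield and residual ligands by gas chromatography.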